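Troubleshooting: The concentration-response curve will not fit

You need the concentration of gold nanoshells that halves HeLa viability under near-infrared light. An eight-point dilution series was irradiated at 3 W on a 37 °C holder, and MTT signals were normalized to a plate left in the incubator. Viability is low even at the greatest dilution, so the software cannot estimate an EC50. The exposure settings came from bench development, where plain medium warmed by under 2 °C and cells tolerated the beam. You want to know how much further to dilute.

**Likely cause:** The light may be killing cells without help from the nanoshells, in which case dilution will never restore the top of the curve. A power limit found at room temperature can be about three to five times too high at 37 °C.

The small temperature rise does not clear the laser. A dose calculated from bulk medium can look negligible while cells are being lost, possibly because the cell layer gets hotter than the probe and reaches the damaging 41–45 °C range.

**Remedy:**

1. Stop using 3 W, and seed wells that will receive no nanoshells.
2. Bring them to 37 °C on the holder, matching the assay's plate, volume and exposure time.
3. Test 0, 0.3, 0.6, 0.9, 1.2 and 1.5 W. Begin this low because even 1 W could be over the limit.
4. Read MTT at 24 hours. Subtract blanks and divide by the signal from unexposed wells that spent the same time on the holder. The incubator plate does not control for that handling.
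5. Check cell numbers alongside a dead-cell stain, since staining alone misses cells that have disappeared.
6. Adopt a setting below the onset of loss that retains at least 90% viability in three independent runs. A nonsignificant difference alone is insufficient. Repeat for any other line you use.
7. Establish the nontoxic nanoshell range without light. Repeat the dilutions within it, washing off free particles before exposure and including untreated, light-only and particle-only controls.
8. Fit the EC50 once loss is confined to wells given both particles and light. Report it with the starting temperature and power per beam area.

**Limits:** Evidence for the three- to fivefold shift is narrow. Beam size, exposure and heater design affect the threshold, so repeat the power series when they change.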